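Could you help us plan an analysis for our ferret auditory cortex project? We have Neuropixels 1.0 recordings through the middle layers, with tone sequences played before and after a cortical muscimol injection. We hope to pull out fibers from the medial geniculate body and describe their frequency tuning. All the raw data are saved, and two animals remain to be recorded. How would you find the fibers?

Recordings like yours arise when contacts pick up large somatic spikes together with faint signals from thalamic arbors. Muscimol can depress both, removing around 80% of axonal spikes and nearly all local ones. Searching for unaffected units could therefore miss your fibers.

First, recover the low-amplitude, broad or multipeaked clusters.

Second, and most important, find depths where cortex became almost mute. Among units with unchanged shapes, express firing under muscimol as a fraction of baseline, and shortlist those clearly above their neighbors, however much they declined.

Third, average each one's raw traces over as many as 50,000 spikes, with sampling delays corrected and the display limited to about 5 µV. Provisionally accept those whose sharp spike precedes a second peak extending past 1 ms and across more than ten channels. Leave the others unassigned, since they may be partly inhibited cells.

Finally, silence the medial geniculate after muscimol in your remaining ferrets. Accepted units should cease firing. Please make room for this test, as the guidance derives from mouse vision and has not held consistently across labs.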